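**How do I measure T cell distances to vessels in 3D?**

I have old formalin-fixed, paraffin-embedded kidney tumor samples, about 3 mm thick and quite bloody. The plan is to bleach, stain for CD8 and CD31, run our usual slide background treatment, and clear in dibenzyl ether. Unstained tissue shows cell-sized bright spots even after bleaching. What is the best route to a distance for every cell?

**Best answer:** Sample a vessel distance map at each cell's center, but protect your labels first. If that slide treatment is copper sulfate, using it on stained blocks can hide cells and capillaries, distorting the distances.

Move it between the post-bleach washes and staining. Use 10 mM in 50 mM ammonium acetate at pH 5 for three hours, away from light, then PBS for two one-hour changes and overnight. Quenching persists through clearing.

Reports are mixed, so verify on neighboring pieces with and without copper, including no-primary controls. At equal exposure, spots should fade while both markers hold.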